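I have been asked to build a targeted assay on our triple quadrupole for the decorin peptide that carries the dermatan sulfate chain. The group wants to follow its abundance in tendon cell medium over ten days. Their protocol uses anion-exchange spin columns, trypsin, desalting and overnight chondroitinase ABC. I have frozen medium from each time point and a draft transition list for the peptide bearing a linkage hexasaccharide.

My instrument will record only what I specify, so I need the remnant length to be consistent. The columns will also collect nucleic acids, which inhibit chondroitinase and can leave mainly octasaccharides by morning. If older cultures shed more DNA, I could mistake poorer digestion for falling secretion.

I will therefore put every desalted sample through benzonase first: two hours, 37 °C, in 50 mM Tris-HCl at pH 8.0 with 2 mM MgCl2 and 1 mM CaCl2. Then I will heat-inactivate, clear the fragments by ultrafiltration and add the lyase last.

I also need transitions for longer remnants, since I cannot recover them afterward. The peptide gains 993.2809 + 379.1115n + 79.9568s Da for n extra disaccharides and s sulfates. My pilot will cover n from zero to four, with and without sialic acid (291.0954 Da).

I have little evidence for how large the shift is in tryptic samples. I will split early and late harvests, omit nuclease from half of each, and compare the length distributions before fixing the transitions.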